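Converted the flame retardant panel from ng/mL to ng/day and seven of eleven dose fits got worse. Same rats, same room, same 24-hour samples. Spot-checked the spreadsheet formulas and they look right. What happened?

Most likely the urine volumes added more error than they removed. Uniform housing and 24-hour collection probably left little dilution to correct, while any lost urine lowers ng/day and barely changes ng/mL. Concentrations of lipophilic compounds, including many flame retardants, may hardly depend on urine flow, and even polar metabolites can fit worse.

First check that volumes match animal IDs and dates on the original sheets, since a misaligned sort leaves formulas looking right. Then see whether the same rats fall below the line across analytes. If so, measure creatinine. Low daily creatinine for body weight suggests missed urine, and ng/mg creatinine should restore those fits. Next time, weigh the tubes and rinse the funnels, analyzing the rinse separately.

If collections look complete, plot volume against dose. If treated rats passed less urine, concentration may have exaggerated the dose response, making the weaker ng/day fits more honest. Also check whether the affected analytes have many nondetects, because a substituted value multiplied by volume is mostly noise. Use censored regression for those.

If R² moved only a few hundredths, probably nothing went wrong. Provided volume is unrelated to dose, keep ng/mL as your dose marker, switching an analyte only if its gain holds up when you bootstrap rats within dose groups. You still need ng/day for mass balance or fraction excreted.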